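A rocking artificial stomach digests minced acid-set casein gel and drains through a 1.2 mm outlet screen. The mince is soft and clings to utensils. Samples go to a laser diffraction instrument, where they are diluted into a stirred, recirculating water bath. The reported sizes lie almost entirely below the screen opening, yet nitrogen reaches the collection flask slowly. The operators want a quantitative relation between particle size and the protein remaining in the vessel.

Begin with what the screen does. It stops any object too large for its openings, whether that object is one fragment or many stuck together.

Suppose a clump contains n fragments of diameter a, which fill a fraction φ of its volume. Conservation of gel volume gives φD³ = na³, so the clump diameter is D = a(n/φ)^(1/3). Even without gaps, eight fragments double the diameter. Pieces of 0.8 mm can therefore arrive as objects of at least 1.6 mm.

Gentle rocking can preserve such clumps, whereas dilution and pumping tend to reduce n to one. The instrument then reports a while retention depends on D. Since n is unknown, no correction recovers D from those readings. It must be measured before the digest is disturbed.

The procedure follows from this.

1. Photograph fresh mince undiluted and dispersed, then run separate digestions for imaging and sieving at each time.
2. Pour the imaging digest gently into a wide dish and photograph it immediately, without diluting, staining, rinsing or brushing. Tilt it to identify pieces that move together.
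3. Turn watershed splitting off. A circle matching an object's area A has diameter d = 2√(A/π). Report the share of total area in objects above 1.2 mm.
4. Disperse the same material and photograph it again. Divide the intact area-weighted median diameter by the dispersed one. Independent fragments give about one, so an excess beyond replicate scatter suggests clumping. A nonsticky gel shows what overlap alone contributes.
5. Photograph the screen before minimal, identical rinsing, and check whether its catch disperses into undersized fragments.
6. Compare with passage, 100 × blank-corrected filtrate nitrogen / initial gel nitrogen, weighing aliquots promptly.

Falling D can release protein without further proteolysis, so follow free amino groups and pH too. The geometry is sound, but paired imaging is unvalidated. Pilot it by checking whether intact sizes track retention.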